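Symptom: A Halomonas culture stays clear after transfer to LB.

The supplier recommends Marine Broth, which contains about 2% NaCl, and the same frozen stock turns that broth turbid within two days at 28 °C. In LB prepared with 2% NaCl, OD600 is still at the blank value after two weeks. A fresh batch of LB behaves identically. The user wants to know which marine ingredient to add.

The 2% figure was carried over from a different base medium. Halomonas often needs more NaCl in LB than in Marine Broth, so this failure does not establish a missing ingredient.

Prepare 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting any salt in premixed powder. Leave out supplements. Expect this to fix roughly three in four such cases. Allow 14 days from frozen stock, and confirm growth by subculturing in the same medium. If 8% also fails, keep using Marine Broth. Call an ingredient required only if adding it restores growth.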